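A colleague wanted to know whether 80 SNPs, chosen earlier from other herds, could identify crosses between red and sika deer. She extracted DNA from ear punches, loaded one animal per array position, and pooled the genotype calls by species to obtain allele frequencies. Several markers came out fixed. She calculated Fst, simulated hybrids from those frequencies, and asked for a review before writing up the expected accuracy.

Her analysis can go ahead. Divergence can be exaggerated when DNA from several animals is mixed and frequencies are inferred from array intensities, which adds noise and may hide rare alleles. Here each deer had its own array position, and only the finished calls were combined. Her frequencies are ordinary allele counts, so there is no pooling error to offset by moving the species closer together. The markers were also chosen independently of these herds. She should report Fst and simulated accuracy with the usual sampling uncertainty.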